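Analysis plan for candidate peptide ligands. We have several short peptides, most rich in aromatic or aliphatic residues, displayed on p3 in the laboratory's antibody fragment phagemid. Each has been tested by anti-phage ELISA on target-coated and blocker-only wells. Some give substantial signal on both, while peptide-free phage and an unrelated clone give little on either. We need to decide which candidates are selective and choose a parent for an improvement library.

No candidate will be rejected until it has been retested on a minimal spacer. Antibody vectors often leave about 25 residues of tags and spacers before p3, and a hydrophobic peptide combined with that linker can bind blocked wells. Our clean controls lack this combination and cannot exclude it.

We will remove the tags and amber codon by inverse PCR, leaving signal peptide, candidate, three alanines and p3. Anti-phage detection requires no tag. Both versions will be titrated at matched virion concentrations on target and blocker-only wells, alongside peptide-free phage from each vector.

Candidates whose background falls while target binding persists will be retained, and the library will use the short vector. Persistent background will prompt tests of binding to plastic and blocker components. We will lengthen the spacer only if target binding is lost.

Evidence for this design is narrow, and three alanines is not a proven optimum, so the paired curves will govern each decision. Final selectivity will be checked with synthetic peptide on the intended support.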